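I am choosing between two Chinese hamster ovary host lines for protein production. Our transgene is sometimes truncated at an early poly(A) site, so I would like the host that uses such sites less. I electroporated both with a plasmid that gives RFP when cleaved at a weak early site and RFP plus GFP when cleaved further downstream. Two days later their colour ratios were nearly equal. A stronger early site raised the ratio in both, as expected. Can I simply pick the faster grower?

Repeat the comparison with the reporter in the genome before you choose. Transient plasmids can conceal a real processing difference between hosts while still ranking weak and strong sites correctly, so your positive control does not settle this.

Move the weak-site reporter into a doxycycline-inducible piggyBac vector, supplying rtTA and a selection marker. Make a second version without the early site. Deliver each with transposase to establish three independent pools per host. Select for about two weeks, until an unselected culture given no transposase stops fluorescing on induction. Using less plasmid is not an established substitute.

Induce the hosts together and measure at about 48 hours, once the ratio is steady. Score each pool as its median log2(RFP/GFP) in RFP-positive cells minus that host's control value. The host with the lower score uses the early site less.

Evidence for this masking comes from very few lines, and it may differ in your hamster cells. Confirm the direction by 3′-end sequencing of endogenous RNA, including intronic sites, and check truncation of your actual transgene.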